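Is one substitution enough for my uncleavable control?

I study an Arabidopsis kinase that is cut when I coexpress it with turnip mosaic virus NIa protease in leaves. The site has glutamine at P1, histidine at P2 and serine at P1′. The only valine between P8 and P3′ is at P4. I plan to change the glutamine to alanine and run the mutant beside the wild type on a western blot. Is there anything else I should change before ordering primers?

Best answer: Order the primers for the single substitution.

That design can fall short when a site has valine at P5 as well as P4. NIa proteases of this kind favor valine at P4 and a small residue just after the cut, and they occasionally accept something other than glutamine at P1. The introduced alanine can then probably serve as P1′ for a cut one residue upstream, anchored by the second valine. This explanation is inferred from one protein, but for such a site you would change both P2 and P1 to alanine.

To check a design, write out the mutant from P8 to P3′ and slide the cut one or two residues each way. Look for valine at the new P4 together with alanine, serine, glycine or threonine at the new P1′. Your region has just one valine, so every shift loses the anchor and nothing is flagged.

Tag both ends of the kinase and test each version with active and inactive protease. Call the mutant resistant if the fragments disappear, since full-length protein can survive partial cleavage.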